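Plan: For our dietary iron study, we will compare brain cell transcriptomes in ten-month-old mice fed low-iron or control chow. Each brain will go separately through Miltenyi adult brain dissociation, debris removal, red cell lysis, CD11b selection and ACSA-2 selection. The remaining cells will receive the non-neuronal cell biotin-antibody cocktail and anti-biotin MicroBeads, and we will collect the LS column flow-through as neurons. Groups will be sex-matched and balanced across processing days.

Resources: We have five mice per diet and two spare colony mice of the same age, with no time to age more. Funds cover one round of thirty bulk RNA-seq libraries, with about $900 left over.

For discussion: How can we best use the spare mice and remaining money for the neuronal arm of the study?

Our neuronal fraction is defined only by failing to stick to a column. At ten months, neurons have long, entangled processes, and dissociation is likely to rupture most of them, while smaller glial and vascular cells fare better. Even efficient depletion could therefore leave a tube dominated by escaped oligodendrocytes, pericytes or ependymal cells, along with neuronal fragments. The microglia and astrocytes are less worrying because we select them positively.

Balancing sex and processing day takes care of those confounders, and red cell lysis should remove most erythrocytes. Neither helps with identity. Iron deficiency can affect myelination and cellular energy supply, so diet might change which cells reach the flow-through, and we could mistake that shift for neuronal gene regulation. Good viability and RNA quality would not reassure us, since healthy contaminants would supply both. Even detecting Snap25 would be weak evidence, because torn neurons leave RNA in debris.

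What, then, does this flow-through contain in our hands, and is there enough to sequence? Purity and yield vary between laboratories, so these are risks to measure before we use any study brain. Neither earlier selection targets endothelium or oligodendrocytes, leaving their magnetic removal entirely to the cocktail.

I would take one spare through the full protocol and spend part of the money on RNA measurement and qPCR against the starting suspension. Map2 and Snap25 should be enriched, while endothelial Pecam1 and Cldn5 and oligodendrocyte Olig2 and Plp1 should fall sharply, along with Rgs5, Gfap and Aif1. Requiring those losses keeps neuronal debris from reassuring us falsely, and leaves less room for a shift in contaminants to mimic a diet effect.

The remaining money goes toward whichever problem appears. Persistent endothelium calls for CD31 MicroBeads alongside the anti-biotin beads, and persistent oligodendrocytes call for anti-O4 depletion beforehand. Scarce RNA means using the same low-input library method for every fraction. The second spare then tests the final protocol with the same measurements.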